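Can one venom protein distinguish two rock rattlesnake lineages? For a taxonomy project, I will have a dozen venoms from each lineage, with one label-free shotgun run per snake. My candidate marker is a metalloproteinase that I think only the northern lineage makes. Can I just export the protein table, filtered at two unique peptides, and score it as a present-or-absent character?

Your marker has many close relatives. Snakes lacking such a gene can still yield its "unique" peptides, as happens with at least one venom metalloproteinase, so that filter could hide a real lineage difference.

Line up the same peptides across snakes and compare their abundance and coverage, ignoring shared or never-observed sequence. If you later mix lineages using tandem mass tags, drop coverage, compare intensities with known negatives in that batch, and verify independently. For now, score strong, near-complete evidence as present and gappy traces as probably absent, then sequence representatives of both.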